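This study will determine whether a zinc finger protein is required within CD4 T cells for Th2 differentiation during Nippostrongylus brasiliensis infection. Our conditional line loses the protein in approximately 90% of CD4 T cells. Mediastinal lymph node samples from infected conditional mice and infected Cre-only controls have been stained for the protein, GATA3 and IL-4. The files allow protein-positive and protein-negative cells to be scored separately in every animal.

We will first compare Cre escapers with cells from the control animals. If escapers are impaired, their similarity to deleted cells will be recorded as inconclusive, because losing most IL-4 producers could stall both populations. The primary analysis will be a paired comparison of GATA3+ IL-4+ frequency between congenically marked donors in 1:1 wild-type and mutant marrow chimeras, infected at least eight weeks after reconstitution. A mutant deficit beside robustly responding wild-type cells will establish an intrinsic requirement. Should wild-type cells respond poorly relative to control-only chimeras, we will reduce the mutant share and repeat.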